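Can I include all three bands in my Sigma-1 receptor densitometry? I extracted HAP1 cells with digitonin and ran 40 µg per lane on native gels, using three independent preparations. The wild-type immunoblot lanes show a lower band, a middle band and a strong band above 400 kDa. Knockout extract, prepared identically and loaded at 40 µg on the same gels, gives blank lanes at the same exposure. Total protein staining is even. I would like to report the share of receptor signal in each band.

Yes, include all three. The time to distrust a top band is when it persists in cells lacking the receptor. That can happen on native blots of heavily loaded RIPA lysate, even with an antibody that looks clean on SDS-PAGE, and counting such a band exaggerates the oligomer share. Your matched knockout lanes are blank, however, so all three bands depend on the receptor. Large assemblies can survive in a mild detergent such as digitonin, and dropping yours would throw away real signal.

Ordinary densitometry will do the job:

1. Choose an exposure in which none of the bands is saturated, paying particular attention to the strong upper one.
2. Draw a box around each band, and keep the same boundaries for every lane on that blot.
3. Subtract local membrane background from each box to obtain the top (T), middle (M) and lower (L) intensities.
4. Add these within each lane to get the total, S = T + M + L.
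5. Calculate T/S, M/S and L/S. If you want one figure for everything larger than the lowest species, use (T + M)/S.
6. Repeat the calculation for each independent preparation, then plot the three values with their mean and spread.
7. Show a full-length blot with its knockout lane, and state the detergent and protein load in the legend.

Keep the denominator within the native lane. A separate denaturing blot is a poor reference, because the antibody may react differently in the two formats.

Describe the results as shares of receptor immunoreactivity in a digitonin extract. Band position does not establish the number of subunits, and the proportions in living cells may differ. If you later change the detergent, antibody or cell line, run the knockout alongside again. For the present blots, you already have the control you need.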